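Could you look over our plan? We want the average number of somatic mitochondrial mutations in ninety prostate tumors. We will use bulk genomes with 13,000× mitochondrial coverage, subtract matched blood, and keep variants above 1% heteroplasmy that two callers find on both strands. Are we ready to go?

You are accepting every faint signal from a very large search without measuring false alarms. Where real events are scarce, a modest error rate can provide most of the total. Animal surveys overestimate occupied plots in this way, as misjudged droppings and misplaced calls accumulate over visits.

Your unmutated positions offer similar opportunities. An error can fool both callers, occur on both strands, and land just over the cutoff in tumor but just under it in blood, raising your average.

Even at your depth, calls at 1–5% can contain such artifacts, recognizable by too many T>G substitutions. Make 5% your default. Plot substitution spectra for 1–2%, 2–3% and 3–5%, and admit those calls only if they resemble the set above 5%. Report any T>G-heavy pile-up near 1% as unresolved.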